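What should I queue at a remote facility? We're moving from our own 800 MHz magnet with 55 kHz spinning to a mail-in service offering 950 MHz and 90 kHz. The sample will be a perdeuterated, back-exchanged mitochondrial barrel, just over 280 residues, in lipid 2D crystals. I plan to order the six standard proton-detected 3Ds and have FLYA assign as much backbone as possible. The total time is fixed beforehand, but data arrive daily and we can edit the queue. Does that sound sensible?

Ordering the standard six is the usual approach, but for a sample like yours, expect it to leave about three quarters of the sequence without confident assignments. That applies even with excellent resolution. Book time for one additional complete pair, which should raise coverage from about a quarter to about half.

1. Put (H)CANH, (H)(CO)CA(CO)NH, (H)CONH, (H)CO(CA)NH, (H)(CA)CB(CA)NH and (H)(CA)CB(CA)(CO)NH at the front of the queue.

2. Behind them, put either the 4D experiments (H)COCANH and (H)(CO)CACONH, or the 3D experiments (H)N(CO)(CA)NH and (H)N(CA)(CO)NH. Neither option has been shown to be the better use of equal time, so take whichever the facility runs routinely.

3. Define the experiments in a custom FLYA library before the data arrive. Set tolerances of 0.07 ppm for protons and 0.4 ppm for carbon and nitrogen. Use ten runs, a population of 50 and 15,000 iterations.

4. Run the first six as soon as you have their peak lists. Keep shifts on which at least 80% of runs agree. When calculating coverage, count only stretches of two or more residues, each having at least two assigned backbone atoms.

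5. Look at what remains. If you already have enough, verify it and cancel the rest. If peaks have multiple plausible neighbors, let the pair run. If linking peaks are weak or missing, first try spending the time on more scans of the weakest spectra. If even (H)CANH lacks many peaks, look into motion, back-exchange and the quality of the sample.

6. Rerun FLYA with the new data and inspect the accepted links yourself, since a confident assignment can still be wrong.

Further spectra should add only about 5–10% of the sequence, though a full set of around a dozen plus manual extension can reach roughly two thirds. For this booking, ask for enough time to run eight.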